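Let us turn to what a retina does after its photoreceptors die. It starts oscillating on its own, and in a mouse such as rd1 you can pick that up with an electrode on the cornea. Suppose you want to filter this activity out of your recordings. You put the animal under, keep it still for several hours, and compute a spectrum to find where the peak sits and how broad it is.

Your biggest decision comes before you place the electrode. Many of you would choose urethane because it lasts so long, and you would be rewarded with a tall spike at 7-8 Hz, about one hertz wide. But the drug has reshaped the rhythm. With ketamine/xylazine you get a hump at 10-15 Hz, about five hertz wide, and that frequency agrees with the retina in a dish. You get it with paralysis and ventilation too, so don't blame those.

So use ketamine/xylazine and top up before it wears off, which takes about an hour. If you paralyse, you need a proven dosing schedule and continuous heart-rate monitoring. Leave out benzodiazepines, and distrust isoflurane and barbiturates, because this circuit is sensitive to inhibition.

Then fit a background plus Gaussians to log power. Multiply the standard deviation by 2.355 for the width, centre your filter on the median frequency, and widen it to cover your animals. The evidence is slim and includes no awake mice, so check your own spectra and keep the filter tunable.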